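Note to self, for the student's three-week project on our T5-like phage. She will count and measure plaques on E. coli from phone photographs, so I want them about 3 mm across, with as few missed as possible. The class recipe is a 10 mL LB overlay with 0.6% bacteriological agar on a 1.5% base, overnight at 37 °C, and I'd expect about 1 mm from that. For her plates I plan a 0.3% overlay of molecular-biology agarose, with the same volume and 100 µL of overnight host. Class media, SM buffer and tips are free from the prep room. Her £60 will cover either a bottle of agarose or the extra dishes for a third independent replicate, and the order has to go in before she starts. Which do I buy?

A phone photograph records the contrast between light-scattering lawn and cleared patches. A plaque becomes countable when phage spread far enough before the lawn stops growing, so its size depends on gel mobility, host density and the speed of infection. The planned overlay changes both the polymer and its concentration, and larger plaques on it would not show that agarose was responsible.

Halving the concentration opens the gel and should help a large tailed phage diffuse. That change is free, because 5 mL of molten class overlay mixed with 5 mL of warm LB gives 10 mL at 0.3%. The purchase therefore has to be justified by something agarose does beyond dilution.

Agar contains charged, sulfated polysaccharides that inhibit some viruses, which could shrink plaques or hide them altogether. However, T5 and its relatives are routinely counted on ordinary agar, and about 1 mm in a 0.6% overlay is unremarkable for a phage of this size. Nothing stated points to inhibition. Agarose is also somewhat clearer, but lawn turbidity supplies most of the contrast, and a dark background with oblique light should serve well on either gel. Nor is agarose necessarily more permeable, since it generally forms a stronger gel at equal concentration.

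That strength is its best argument, as 0.3% agar is fragile and may slip or let plaques smear. Yet an overlay supported by a 1.5% base is usually workable when left to set fully and incubated lid up, and the concentration can be raised slightly at no cost. Larger plaques also merge more readily, but that would happen with either polymer and is handled by the usual dilution series. A third independent replicate, by contrast, improves the estimate of variation between runs in a way no overlay can.

The £60 should go on the dishes, with the class overlay diluted to 0.3%. Confidence in that purchase is fairly high, though reaching a full 3 mm is less certain. On her first night, she should plate one phage dilution at 0.3%, 0.4% and 0.6%, then adopt the softest overlay that gives distinct plaques without lowering the count.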